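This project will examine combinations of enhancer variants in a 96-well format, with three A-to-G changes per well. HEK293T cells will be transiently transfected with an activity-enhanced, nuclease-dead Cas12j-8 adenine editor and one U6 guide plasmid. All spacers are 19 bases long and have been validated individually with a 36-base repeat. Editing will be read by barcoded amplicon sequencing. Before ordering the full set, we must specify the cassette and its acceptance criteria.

The default cassette will alternate repeats and spacers, totalling 3 × 55 + 7 = 172 bases including initiation and termination, plus cloning ends. We will omit tRNAs and ribozymes. Although RuvC inactivation prevents array processing in vitro, this editor can use plain arrays in HEK293T cells at about single-guide efficiency. Adding two tRNAs would lengthen every insert by roughly 80% without an established need.

Because support covers few spacer combinations, several triplets will be piloted in independent transfections. Each will be run as an array, as individual guides and as a three-plasmid mixture, at constant editor and total guide DNA. The endpoint will be array editing divided by control editing at each intended adenine.

Arrays matching their mixtures within replicate variation will pass. A shortfall shared by array and mixture will prompt checks of guide dose and editor competition. A shortfall confined to the array will prompt exploratory changes to spacer order or the 3′ end, with internal processing elements tried last. Successful editing will not be interpreted as evidence that the protein cleaves RNA.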